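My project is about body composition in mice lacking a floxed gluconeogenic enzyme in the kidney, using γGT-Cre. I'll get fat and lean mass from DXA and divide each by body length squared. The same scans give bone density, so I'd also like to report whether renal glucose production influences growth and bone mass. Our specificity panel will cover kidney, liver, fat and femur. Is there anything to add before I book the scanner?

Book spinal radiographs too, inspect every tail, and run a separate spine excision PCR in Cre-positive flox/+ mice against Cre-negative controls. With floxed Fgfr1, this driver gives a thinly documented spinal signal despite negative long bone, and the knockouts often have tail and vertebral malformations of undetermined cause. That isn't established for your gene, so look across your own cohort, including Cre-only mice.

Should spines prove positive or malformed, treat length, your length-based indices and whole-body density as potentially confounded, and don't yet ascribe them to renal glucose production.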